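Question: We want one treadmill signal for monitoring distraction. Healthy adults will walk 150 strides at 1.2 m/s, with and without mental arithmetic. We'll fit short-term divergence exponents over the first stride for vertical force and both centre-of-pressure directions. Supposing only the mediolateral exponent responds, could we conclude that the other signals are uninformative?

Best answer: You are auditioning different candidates under a single setting, which tends to reward whichever it happens to suit. Sensors built from target-binding DNA strands have this trouble: a strand can bind yet give no signal at the screening temperature, probably because temperature alters its starting shape.

Your setting is the fitting window. A slope that includes a plateau is flattened, and one that stops early misses later changes, so you might discard a responsive signal.

In healthy treadmill walking, log divergence rises rapidly for about 0.5–0.75 stride in vertical force, 1.5–2 strides in mediolateral centre of pressure, and longer in anteroposterior centre of pressure. Waveform period doesn't predict this, and your window samples a different portion of each curve. Plot each until it levels off, then fit between 10% and 90% of the climb from its starting value to its maximum. That rule is consistent, though not proven more reliable. Overlay the fits and vary the thresholds modestly before dropping any signal.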